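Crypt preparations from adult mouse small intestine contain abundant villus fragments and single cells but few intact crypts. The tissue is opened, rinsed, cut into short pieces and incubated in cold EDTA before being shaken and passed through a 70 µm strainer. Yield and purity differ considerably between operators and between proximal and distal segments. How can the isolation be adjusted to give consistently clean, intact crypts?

The most likely cause is that villi are carried into the crypt fraction, while hard shaking breaks up the crypts that do release. After opening the intestine, gently scrape off the villi with a coverslip, cut 2 to 4 mm pieces and wash in cold PBS until the supernatant clears.

Incomplete chelation is the next suspect. Rock the pieces for 30 minutes at 4 °C in 2 mM EDTA in calcium- and magnesium-free PBS, then replace it with PBS containing 0.1% BSA. Instead of shaking, pipette five times with a precoated 10 mL pipette, let the tissue settle and collect the supernatant. Repeat for four to six fractions, inspect each and pool the cleanest, usually the later ones. Strain at 70 µm and spin at 100 to 200 g for three minutes, repeating once to leave single cells behind.

If yield stays low, examine a leftover piece under the microscope. Crypts still in place call for 5 mM EDTA or another 15 minutes, whereas stripped tissue with broken crypts calls for less force.

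For consistency, fix the segment length, volumes and stroke count, and process regions separately, since the long proximal villi need more scraping. Having two operators process lengthwise halves of one segment quickly exposes remaining differences in technique.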